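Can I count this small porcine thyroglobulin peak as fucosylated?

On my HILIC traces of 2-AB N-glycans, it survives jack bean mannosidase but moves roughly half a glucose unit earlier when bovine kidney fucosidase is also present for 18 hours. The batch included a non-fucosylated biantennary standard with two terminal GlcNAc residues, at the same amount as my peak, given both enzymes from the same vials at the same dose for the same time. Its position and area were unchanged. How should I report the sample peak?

Match the area lost from your peak to the area gained half a glucose unit earlier, and if they agree, report it as fucosylated. That is the ordinary reading of a fucosidase shift, and it holds here.

The reading becomes unsafe when a kidney preparation contains enough β-N-acetylglucosaminidase to strip terminal GlcNAc during a long incubation. Levels can reach about 0.2%. Once the GlcNAc is gone, mannosidase can attack the exposed arms, so a minor glycan may vanish without ever having carried fucose. In that situation, you would want a glucosaminidase-only aliquot and a mass spectrum before assigning anything.

Your standard has already answered that question. It offered exactly the residues such a contaminant removes, under matching conditions, and it came through intact. Your vials therefore show no meaningful side activity of this kind, and you need no further digests to exclude it.

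For the table, divide the peak's area in the untreated trace by the total glycan area in that trace, and add this share to your fucosylated total.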